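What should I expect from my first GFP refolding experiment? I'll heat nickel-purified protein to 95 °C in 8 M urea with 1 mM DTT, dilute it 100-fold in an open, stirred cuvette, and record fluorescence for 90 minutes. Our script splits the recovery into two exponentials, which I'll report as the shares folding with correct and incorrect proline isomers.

Best answer: Notice that your script settles what the sample contains before seeing any data. If a built-in premise is wrong, the fitted quantities move to compensate, often with a convincing curve. Plant virologists face this when counting founding genomes from cells that show two reporter colours. Assume equal colour shares when they are unequal, and the shortage of two-colour cells is read as fewer founders.

Your premise is that all returning light reports folding. Anything slower will be pushed mainly into the second exponential, so expect its rate to be too low, and the share assigned to correct prolines to be misleading too.

Purified GFP can indeed show a slower phase, even though you haven't deliberately reduced its chromophore. It typically supplies 10–20% of recovery, probably from immature protein that refolds and then oxidises. Extend the run beyond three hours and try three free exponentials, looking for rates near 1.5, 0.15 and 0.02 min⁻¹. For each variant you use, also denature an aliquot with 5 mM dithionite, dilute into aerated buffer without it, and fit one exponential. If this reoxidation rate matches your third, report that amplitude separately as maturation, and give the folding shares as A1/(A1 + A2) and A2/(A1 + A2).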